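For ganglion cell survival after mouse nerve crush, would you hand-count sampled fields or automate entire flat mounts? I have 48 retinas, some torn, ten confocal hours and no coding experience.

I'd hand-count sampled fields. Ten hours gives you 12.5 minutes per retina, including slide changes, which is tight for fields and unrealistic for whole mounts on most point-scanning confocals. Crush also causes a large, widespread loss that sampling captures well.

Assuming a soma label such as RBPMS, take 12 fields per retina at 20x, one per quadrant at roughly 0.5, 1.25 and 2 mm from the optic nerve head. Use a single plane or a very short stack with fixed settings. Time the first two retinas, and drop to eight fields at two distances for all of them if you're running over. If a position lands on a tear, move sideways at the same distance, since density falls toward the periphery. Check the torn mounts first, and if some don't reach 2 mm, bring the outer fields inward for all retinas. Set your exclusion rule beforehand, such as fewer than three usable quadrants.

Have someone code the filenames, then count a fixed box of about 200 × 200 µm in Fiji's Cell Counter, including cells touching only two of its four edges. Average to one density per retina and compare with uninjured controls, keeping the mouse as your replicate. Allow several days for counting.

Whole-mount automation is better if you expect patchy survival and can borrow a widefield scanner. In that case, compare density within the largest radius from the nerve head preserved in every mount, because losing the cell-poor edge inflates whole-mount density and lowers total counts. To save clicking on your fields, RGCode or Cellpose can help, but check either against about 20 hand-counted images from both crushed and control eyes.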